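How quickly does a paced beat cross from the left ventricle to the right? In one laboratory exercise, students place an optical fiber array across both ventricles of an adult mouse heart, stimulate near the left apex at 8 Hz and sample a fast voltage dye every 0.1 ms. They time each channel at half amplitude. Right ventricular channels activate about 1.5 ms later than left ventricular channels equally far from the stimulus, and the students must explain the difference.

The explanation should start with the shape of the traces. Plot them with little filtering, and mark every channel that jumps quickly and then drifts up to its peak. Over the thin right ventricle, that late drift probably comes from the underlying septum. It makes the signal taller, so half amplitude is reached late even when the surface activates on time. The bias can be around 2 ms, enough to account for this whole lag.

Next, differentiate all channels with a Savitzky–Golay filter, widening the window only until the peak is stable. Take that peak as activation, provided it falls within the first jump. Subtract these times from the originals to locate the disagreement, and repeat the comparison between ventricles.

Roughly half of the bias can persist. If the late channels are the marked ones, students should therefore list both results without concluding that conduction is slower. The size of the bias is not well established, and the way to measure it on a particular rig is against the steepest downstroke of simultaneous unipolar recordings.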